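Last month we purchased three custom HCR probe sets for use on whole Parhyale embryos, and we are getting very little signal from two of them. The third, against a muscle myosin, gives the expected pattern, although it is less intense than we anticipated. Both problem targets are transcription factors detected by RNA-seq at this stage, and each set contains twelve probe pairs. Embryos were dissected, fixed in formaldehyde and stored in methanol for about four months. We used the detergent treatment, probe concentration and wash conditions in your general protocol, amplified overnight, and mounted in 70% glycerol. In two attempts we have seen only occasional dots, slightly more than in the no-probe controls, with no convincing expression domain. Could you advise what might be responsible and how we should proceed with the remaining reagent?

The likeliest cause is that twelve pairs give too little signal for these low-abundance transcripts. The modest myosin signal suggests that permeability or detection is also limiting. Four months in methanol is normally fine at -20°C.

We suggest one small comparison before committing the remaining probe:

- Raise the probe concentration from the usual 4 nM to 16 to 20 nM, hybridizing overnight at 37°C. Using 100 µL per tube conserves reagent.
- Split the embryos between your current detergent treatment and added brief sonication or mild proteinase K with postfixation. Remove all membranes, and use stages before cuticle deposition if possible.
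- Include myosin and no-probe controls. Brighter myosin after treatment indicates an access problem. If you add freshly fixed embryos and only those improve, suspect the stored batch.
- Check that each set matches its amplifier, and snap-cool the hairpins separately. Testing the myosin's amplifier does not validate the others.
- Image promptly at 40x or higher on a confocal, ideally in far red to reduce yolk autofluorescence. Real expression may appear as clustered dots.

If myosin brightens but both targets stay blank, stop using those sets and send us the target sequences and images so we can review the design. The next step would be expanding to 25 to 30 or more pairs, including UTRs where needed, after confirming expression by RT-PCR.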